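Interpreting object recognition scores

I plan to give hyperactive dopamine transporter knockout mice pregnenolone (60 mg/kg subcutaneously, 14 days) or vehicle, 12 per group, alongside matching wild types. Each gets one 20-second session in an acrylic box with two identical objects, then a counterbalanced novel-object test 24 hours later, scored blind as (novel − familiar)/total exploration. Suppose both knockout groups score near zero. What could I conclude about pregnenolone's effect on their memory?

You could conclude essentially nothing about pregnenolone's effect on memory, because a 20-second session is very unlikely to give the mice a memory that lasts 24 hours.

A mouse placed in a box spends much of its first 20 seconds orienting and moving along the walls, and may investigate the objects for only a few seconds, or not at all. Familiarisation usually lasts about 5–10 minutes. Some protocols do use a 20-second criterion, but that means 20 seconds of accumulated object exploration, which generally takes minutes to reach.

Could hyperactivity also keep the knockouts from examining the objects? It could, and here that would reduce an already tiny exposure. Dividing by total exploration adjusts for activity during the test, but cannot make up for learning that never happened. Both objects would be effectively new, giving scores near zero whether or not pregnenolone improves memory. I would expect your wild types to score near zero too, leaving you without even a demonstrated knockout deficit to rescue.

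Habituate the mice to the box, then let each accumulate 20 seconds of object exploration, with a cap of about 10 minutes. Record the time taken, how many fail to reach the criterion, and total exploration at test. If wild types then prefer the novel object while both knockout groups remain near zero despite adequate exploration, you could say that this regimen produced no detectable rescue.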